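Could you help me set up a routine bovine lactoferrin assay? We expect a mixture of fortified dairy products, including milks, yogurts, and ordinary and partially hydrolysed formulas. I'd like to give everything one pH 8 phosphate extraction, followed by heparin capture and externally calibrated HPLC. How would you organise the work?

Choose the extraction product by product. Yours performs well on milk and yogurt, but in some partially hydrolysed formulas around half the added lactoferrin goes uncounted. Experience varies between labs, so spike each product near its expected level and run it beside unspiked material, three portions apiece. Begin with two rounds of warm 200 mM phosphate at pH 8, and stay with that if 90–110% of the spike returns. Move anything lower into pH 6 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20.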